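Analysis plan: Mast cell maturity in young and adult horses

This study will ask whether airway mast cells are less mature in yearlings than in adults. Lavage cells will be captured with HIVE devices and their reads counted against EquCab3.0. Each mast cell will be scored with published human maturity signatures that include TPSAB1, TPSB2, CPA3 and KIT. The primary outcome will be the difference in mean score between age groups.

The gene labelled RET ranks among the best markers of horse lavage mast cells under one EquCab3.0 annotation, and possibly others. It probably encodes a tryptase, and TPSAB1 and TPSB2 are reportedly absent under their customary symbols. Scoring tools commonly drop unmatched genes, so matching by name could remove tryptase from the signature while its reads sit in another row. We will therefore regard mast cell RET as a probable tryptase and establish its identity before scoring.

Mast cells will be defined by MS4A2 and FCER1A. We will order their markers by log2 fold change over the remaining cells and note whether RET is in the leading 25. We will record the provider and release of the annotation used for counting, and inspect its RET, TPSAB1 and TPSB2 records. Any named tryptase with counts will be used directly.

The assignment will rest chiefly on aligning the RET record's protein with human tryptases NP_003285.2 and NP_077078.5. Classification as tryptase will require close similarity, a length near 275 residues, conservation of the His-Asp-Ser triad, and counts in the mast cell cluster. A kinase near 1,100 residues will remain RET, in which case the human proteins will serve as queries to locate tryptase in the reference.

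A confirmed match will appear in all outputs as "tryptase (annotated as RET)", with its original identifier. Its orthologue assignment will be corrected before any signature or pathway is evaluated. Because the counts cannot yet be attributed to a particular paralogue, TPSAB1 and TPSB2 will be collapsed into one tryptase term in each signature, which also prevents the same row from being counted twice.

Once that mapping is fixed, we will score the cells with the verified tryptase row included once, average the scores within each horse, and compare yearlings with adults using those averages.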